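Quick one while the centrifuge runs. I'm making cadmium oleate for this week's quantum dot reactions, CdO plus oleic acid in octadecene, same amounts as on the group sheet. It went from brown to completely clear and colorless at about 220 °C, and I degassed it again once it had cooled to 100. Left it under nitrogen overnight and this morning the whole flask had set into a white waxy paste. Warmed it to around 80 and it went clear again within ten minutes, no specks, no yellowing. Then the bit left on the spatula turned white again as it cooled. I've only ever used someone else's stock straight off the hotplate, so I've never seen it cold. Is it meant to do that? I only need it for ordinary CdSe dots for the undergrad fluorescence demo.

Yes, it's meant to do that. Cadmium oleate is poorly soluble in cold octadecene, so it sets into a white wax or gel and clears again on warming. Going colorless at 220 °C shows that the CdO was consumed, and a clear remelt with no specks or yellowing means your stock is good to use.

For this week's reactions:

1. Warm it to 80 to 100 °C under nitrogen and stir until the whole flask is clear before taking any, so that every portion has the same concentration.
2. Transfer it promptly with a warm glass syringe and a wide, locking needle, because it will clog a cold, fine one. Alternatively, weigh molten portions into your reaction flasks or vials now and let them set there.
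3. Let the remainder solidify under nitrogen between uses. It will easily last the week, and remelting is kinder to it than days on the hotplate.

The wax on the spatula contains cadmium, so wipe it off while warm and put the wipe in the cadmium waste.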